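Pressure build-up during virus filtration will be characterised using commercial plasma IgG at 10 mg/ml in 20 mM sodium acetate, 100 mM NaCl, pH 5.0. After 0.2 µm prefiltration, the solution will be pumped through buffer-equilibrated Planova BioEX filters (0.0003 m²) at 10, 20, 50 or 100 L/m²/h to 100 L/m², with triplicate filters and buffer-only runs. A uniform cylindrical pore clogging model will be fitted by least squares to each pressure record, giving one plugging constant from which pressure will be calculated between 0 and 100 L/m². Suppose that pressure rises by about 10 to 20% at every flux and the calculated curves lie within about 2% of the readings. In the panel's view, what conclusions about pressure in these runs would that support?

I first want to separate describing the pressure from explaining it. At constant flux, pressure tracks hydraulic resistance, so these runs show a 10 to 20% increase in resistance over 100 L/m². The buffer-only runs check for drift from the membrane or apparatus.

My main question is whether the calculated profile depends on having chosen uniform pore narrowing over cake filtration, intermediate blocking or complete blocking. I can size that by making each law reach 1.20 times the starting pressure at the end of the run. Halfway through, cake filtration gives about 1.100, intermediate blocking 1.095, standard blocking 1.093 and complete blocking 1.091. The spread is under 1% of the pressure, and it is smaller still for a 10% rise. With so little fouling, all four laws are nearly straight lines. The choice would matter with much heavier plugging or long extrapolation, but it hardly affects pressures within this range. For the same reason, a good fit cannot tell me which mechanism operates.

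I also consider that each curve is compared with the record used to fit it, and that a 2% error is a tenth to a fifth of the whole rise. That limits how finely I would interpret differences between plugging constants. It does not undermine the pressure description, since the rise is well above the mismatch and the calculation stays within the measured interval.

I would conclude that this IgG solution causes only modest pressure build-up at 10 to 100 L/m²/h through 100 L/m², with a broadly similar proportional rise at each flux, although absolute pressure is higher at higher flux. One fitted plugging constant per run, together with the starting pressure, reproduces the profile to about 2%, and another blocking law would give practically the same values. That supports using the calculated pressures for these runs, without establishing that the pores actually narrow uniformly or predicting behaviour at higher loads.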